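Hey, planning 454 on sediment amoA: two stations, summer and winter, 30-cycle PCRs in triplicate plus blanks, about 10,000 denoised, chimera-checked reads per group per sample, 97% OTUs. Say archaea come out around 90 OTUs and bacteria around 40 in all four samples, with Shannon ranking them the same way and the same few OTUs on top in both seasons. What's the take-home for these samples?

Sequencing depth is the first consideration. With 10,000 reads, a type making up 0.1% of the amplicons should appear about ten times, and one at 0.03% has about a 95% chance of appearing at least once. Very rare types will be missed, but closing the gap would require about 50 extra hidden bacterial OTUs in every sample. Such rare types would barely affect Shannon diversity or the leading OTUs, so shallow sequencing is an unlikely explanation.

The 97% convention comes from 16S rRNA, where slow divergence makes it a rough proxy for species. The protein-coding amoA gene lacks that property because it accumulates synonymous changes readily, so several OTUs can represent one species or nearly identical enzymes. They remain valid units of sequence diversity, however, and both groups are being measured at the same threshold.

The method also assumes comparable recovery and error between the two amplicons. Primer coverage differs, and 454 homopolymer errors can create variants. After denoising and chimera removal, residual errors would have to account for more than half the archaeal OTUs while sparing bacteria, which is unlikely, particularly with Shannon agreeing. Primer coverage mainly limits the claim to the lineages amplified, usually betaproteobacteria on the bacterial side.

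The take-home is that the recovered archaeal amoA is more diverse than bacterial amoA at both stations on both sampling dates, with a little over twice the richness at 97% identity. The same few types lead in summer and winter, so there is no evident seasonal replacement of the dominant members. These data describe sequence diversity and composition, and deciding which group is more abundant or oxidizes more ammonia would require qPCR or rate measurements.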